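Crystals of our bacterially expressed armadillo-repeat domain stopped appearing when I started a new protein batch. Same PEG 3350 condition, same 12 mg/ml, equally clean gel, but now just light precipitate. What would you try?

I'd microseed from your old crystals, since a new batch often just fails to nucleate. Crush a few, even poor ones, in 50 µl of reservoir solution and make tenfold dilutions down to 1:10,000. Set a grid from about 6 percentage points below to 2 above your usual PEG concentration, with protein at 6, 9 and 12 mg/ml and seeds as a tenth of the drop. Freeze the leftover seed stock.

Meanwhile, I'd check these causes, in this order:

- The new batch may contain aggregates or oxidized protein, which a reducing gel hides. Run gel filtration with fresh 0.5 to 1 mM TCEP, keep the center of the peak, concentrate gently and spin for 10 minutes before setting drops that day.

- The buffer or true concentration may differ. Leftover imidazole, glycerol or a small change in salt or pH can move the crystallization window. Exchange into the original buffer and remeasure. An A260/A280 much above 0.6 suggests nucleic acid, which ion exchange usually removes.

- The old protein may have been slightly clipped, or its tag more completely removed. Compare both batches and some washed crystals by gel and intact mass. If the crystallized form is shorter, try trypsin or chymotrypsin at 1:1,000 by weight in the drop, then reclone to those boundaries.

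- The PEG may have changed, since it acidifies with age and varies between lots. Compare the original solution with a fresh one and check the pH of both.

If any old protein remains, the quickest test is to set both batches against old and fresh reservoir solutions on one plate. Failure that follows the batch implicates the protein, whereas failure of both points to the solutions or temperature.

If the grid gives nothing, put concentrated seeds into a couple of sparse matrix screens, which often finds new conditions. With no crystals left, try seeding from the old drops anyway, even dried ones, as they may still hold usable fragments.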